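Feeding a maize leaf labelled carbon dioxide is meant to reveal how much of its malate, a carbon carrier, works in photosynthesis. One waits for labelling to level off and reads the labelled share. That overshoots, probably because malate with other duties slowly picks up label too.

Subtracting host matches from sequencing data is meant to isolate a bacterium's DNA. Yet mammalian repeats often fail to match, stay in the pile, and can be assembled into plasmids that don't exist. In each case, passing a broad test is mistaken for having a particular identity.

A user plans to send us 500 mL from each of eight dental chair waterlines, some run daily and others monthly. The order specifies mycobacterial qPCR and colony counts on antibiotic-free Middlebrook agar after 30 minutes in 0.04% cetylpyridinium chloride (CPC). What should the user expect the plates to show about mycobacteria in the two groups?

The broad test here is surviving CPC and growing. Other waterline bacteria may pass it, as other malate takes up label and host repeats escape subtraction. We would suspect crowded plates from the monthly chairs, with counts that overstate the mycobacteria recovered. Reading early helps with the leaf, but here would miss slow-growing mycobacteria, so the colonies need identifying.

Our expectation comes from building taps, where a large microbial population can defeat CPC's selectivity. The stagnant samples richest in colonies can prove under 10% mycobacterial, while cleaner ones reach 75% or better. Those stagnant samples can top the qPCR results too, so agreement offers no reassurance.

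For dental lines, add heterotrophic plate counts as your warning. Tap water suggests trouble near 4,000 CFU/mL and little below 200, as rough guides only. Order MALDI-TOF identification of at least 10% of colonies, chosen at random. We will report each chair's presumptive count beside that count multiplied by its confirmed proportion.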